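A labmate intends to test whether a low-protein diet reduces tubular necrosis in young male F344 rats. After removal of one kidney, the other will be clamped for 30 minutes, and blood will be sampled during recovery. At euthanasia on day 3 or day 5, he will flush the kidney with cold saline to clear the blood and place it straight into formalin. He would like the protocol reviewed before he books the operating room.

Cold saline is the usual flush, and its flaw appears when a kidney is flushed during ischemia and then returned to the circulation. In these rats, that causes worse and longer-lasting injury than 30 minutes of clamping alone, though the extra vessel surgery may contribute. Such experiments should default to histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C and, because results differ between labs, check it against an unflushed control with the same surgery.

Here, however, the saline goes in at euthanasia, immediately before fixation. There is no reperfusion afterward and no time for new necrosis to develop. The injury being scored comes from the clamping days earlier, and the blood samples will already have been drawn. He can proceed as usual.

1. Randomize rats to the two diets, with sham and clamped groups on each. Keep every clamp at 30 minutes.
2. Estimate the day 1 difference, d, and standard deviation, s, from a pilot. Allow about 16(s/d)² + 1 rats per group for 80% power at a two-sided α of 0.05, plus losses. Apply the same calculation to necrosis scores, and provide animals for both collection days.
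3. Measure creatinine and urea at baseline and on days 1, 3 and 5, taking each animal's last sample before the flush. Interpret urea against shams on the same diet, since protein intake affects it.
4. At euthanasia, clear the blood with cold saline, using the same gentle pressure and volume for every rat, and fix the kidney at once.
5. Code the slides so that necrosis is scored blind.
6. Confirm that shams stay normal and that clamped rats on the standard diet are recovering by day 3.

A preservation solution and a vessel-repair control would add nothing to this design. I would approve the protocol with the saline flush as written.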